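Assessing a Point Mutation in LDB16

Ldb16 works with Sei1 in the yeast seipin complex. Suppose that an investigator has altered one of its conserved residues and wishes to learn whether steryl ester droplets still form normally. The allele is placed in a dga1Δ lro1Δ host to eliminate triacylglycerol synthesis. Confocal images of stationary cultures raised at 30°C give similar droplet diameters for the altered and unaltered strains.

Growth temperature largely determines whether this comparison is informative. At 30°C the host forms only a few small droplets, and even complete loss of seipin function changes them little. A damaging allele can therefore pass as harmless. Cultivation at 37°C increases steryl ester stores, roughly doubles the share of cells with three or more droplets, and makes seipin defects conspicuous.

Prepare at least three independent overnight cultures each of the host, the point mutant and an ldb16Δ derivative. Dilute to OD600 0.1 in synthetic medium lacking inositol and containing 2% glucose. **Incubate for 24 hours at 37°C** and 200 rpm, keeping companion flasks at 30°C. Verify survival and entry into stationary phase.

Image whole cells stained with 1 µg/mL BODIPY 493/503. For each genotype, size about 1,500 droplets and count droplets in at least 100 cells, empty ones included. Examine histograms, since an excess of both very small and very large droplets may leave the mean unchanged.

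The allele can be scored as apparently normal only when the warmed host gains droplets and ldb16Δ is unmistakably defective.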